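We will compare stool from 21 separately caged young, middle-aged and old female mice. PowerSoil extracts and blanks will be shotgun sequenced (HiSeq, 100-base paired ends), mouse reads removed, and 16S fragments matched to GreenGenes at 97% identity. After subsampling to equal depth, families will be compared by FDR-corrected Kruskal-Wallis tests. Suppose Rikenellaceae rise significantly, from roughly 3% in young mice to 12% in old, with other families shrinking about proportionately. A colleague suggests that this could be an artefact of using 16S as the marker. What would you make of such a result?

What am I actually counting? It is each family's share of recognisable 16S fragments, which depends on cell numbers, gene copies per genome, extraction and database coverage. These are shotgun reads, so 16S primer bias doesn't apply.

Copy number could distort the percentages, but a fixed bias acts at every age. If the community were unchanged, I would see the same distorted percentage in each group. Going from 3% to 12% is about a 4.5-fold rise relative to everything else. Producing that without more cells would require replacement by family members with several times as many copies, or far better database matches. Copy numbers vary too little within this family to make that likely, and such a replacement would itself be a community change.

Could short reads be misassigned from a related family? They are weak evidence for species but generally adequate for families. Likewise, the collapse of one dominant group could inflate the share, but the others shrink proportionately, which fits a change centred on Rikenellaceae.

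I would accept this as a real, roughly fourfold increase in relative abundance associated with age in these mice, without claiming an absolute increase. Classifying the non-16S reads already collected would answer my colleague cheaply, and I expect it would agree.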